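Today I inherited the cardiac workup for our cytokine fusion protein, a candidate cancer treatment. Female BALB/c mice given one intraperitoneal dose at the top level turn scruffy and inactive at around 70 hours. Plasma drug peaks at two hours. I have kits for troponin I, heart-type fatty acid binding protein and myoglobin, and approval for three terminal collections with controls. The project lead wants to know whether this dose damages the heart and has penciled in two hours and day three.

These proteins reach the blood when injured muscle cells leak, and they clear once the leaking stops. A value therefore tells me about recent release. My mice could have high markers on day one while looking fine, then normal markers on day three with their hearts still damaged. At two hours, injury might not have begun. The penciled schedule could give me two reassuring answers and miss everything between them.

First I will reread the pilot sheets to confirm that the animals really look normal through day two. Then comes the decision that matters most: I will put my collections at 6–8, 24 and 48 hours. If I lose one, I will keep 24 and 48, since labs differ on whether troponin drops after 36 hours or stays clearly up at 48. Should signs ever approach 24 hours, I will bring that bleed forward.

The evidence for these times is narrow and mixed, and our protein may behave differently. To check, I will request animals for 2, 6, 12, 24, 36, 48 and 72 hours, as humane endpoints permit, and then adopt the first clear rise and a later time that is still high. Blood from sick mice comes last in priority, because a normal reading there excludes nothing.

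Every collection needs its own vehicle group, bled the same way. I will use the vena cava, since a needle through the heart can itself release markers. I hope all three markers agree, but troponin gets the deciding vote because the others also come from skeletal muscle.

I cannot treat paraffin sections as a safety net. They can look normal while markers are high, as can an echocardiogram at one day, so neither will override raised troponin. I will put ventricular tissue into glutaraldehyde for electron microscopy, including tissue from mice euthanized for illness. If everything is negative, my report will say that no rise was detected at the hours tested.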